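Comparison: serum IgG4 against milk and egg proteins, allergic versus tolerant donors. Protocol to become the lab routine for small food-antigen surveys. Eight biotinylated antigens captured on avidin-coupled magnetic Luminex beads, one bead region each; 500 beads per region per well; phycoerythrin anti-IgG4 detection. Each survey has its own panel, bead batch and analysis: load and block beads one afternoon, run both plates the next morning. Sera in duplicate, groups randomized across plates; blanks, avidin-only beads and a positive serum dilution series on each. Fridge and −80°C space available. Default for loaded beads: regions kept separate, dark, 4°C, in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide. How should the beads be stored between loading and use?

The required storage interval runs from one afternoon to the next morning, or less than a day. Each survey has its own bead batch and analysis, so stability over months and comparability between batches are not required. What matters is whether anything could change overnight enough to distort the allergic versus tolerant comparison.

Antigen could in principle dissociate or move between regions. However, avidin-biotin dissociation is very slow at 4°C, and separate storage prevents exchange. Microbial growth is suppressed by cold and azide, darkness protects the classification dyes, and BSA and Tween limit aggregation and loss to tube walls.

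Some antigen might lose a little reactivity. Both plates use the same batch on the same morning, with groups randomized across them, so bead age cannot track donor group. The positive serum series would also reveal a plate difference or gross failure for the antigens it recognizes.

The reagents raise a more specific concern, because BSA is also a cow's milk protein and avidin comes from egg white. Some donors may have IgG4 against either. Avidin-only beads carried through the same blocking and storage measure that background for each serum, so the design already provides for it.

Freezing at −80°C could be useful if a single batch had to serve for months. Over one night it offers no meaningful gain, while adding a freeze-thaw cycle that could aggregate beads or alter antigens and would need its own validation.

The loaded beads should therefore be stored according to the existing default: regions separate, in the dark at 4°C, in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide, until use the next morning.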